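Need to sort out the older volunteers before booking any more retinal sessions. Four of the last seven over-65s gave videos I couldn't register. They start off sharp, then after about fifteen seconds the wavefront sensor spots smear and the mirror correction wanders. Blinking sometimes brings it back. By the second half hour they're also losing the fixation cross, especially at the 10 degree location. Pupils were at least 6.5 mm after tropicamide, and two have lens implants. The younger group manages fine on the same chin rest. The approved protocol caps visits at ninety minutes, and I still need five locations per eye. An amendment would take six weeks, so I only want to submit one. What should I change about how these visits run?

I'd build the visits around protecting the tear film. Spots that smear after fifteen seconds and recover with blinking strongly suggest tear breakup, while the later fixation loss looks like fatigue and discomfort. Both should be manageable within ninety minutes.

1. Record clips of 5 to 8 seconds. Ask for two full blinks, wait a second or two, then acquire, combining clips as needed. Freeze the mirror during blinks so that it doesn't chase bad spots.

2. Have volunteers close their eyes between clips and while dilating, and sit back for two minutes every ten to fifteen.

3. Use thin, preservative-free artificial tears at the start and as needed, waiting a couple of minutes before imaging. Avoid gels, which blur, and divert any airflow from the face.

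4. Image the 10 degree location in both eyes first, and use a larger, brighter or blinking target, focused for their refraction.

5. Budget 25 minutes for setup and dilation, 40 for the ten locations, 10 for breaks and 15 for repeats.

Before submitting, try short clips and rests on one or two volunteers, if your current approval allows. You can also register just the first eight seconds of the failed videos today, which tests the idea and may rescue data. If the implant eyes stay poor straight after a blink, look for capsule haze or an opening smaller than the pupil, and try correcting over a smaller pupil.

Put everything into one amendment, worded as options: artificial tears, flexible clip lengths, breaks and location order, screening for tear breakup time and capsule or lens opacity, and a second visit to finish or repeat locations. Include permission to recall the four volunteers, and update the consent documents to match. The second visit is your main fallback, as it allows one eye per session without raising the cap.

Keep booking younger volunteers meanwhile, and hold older ones with dry eye symptoms until the drops are approved.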